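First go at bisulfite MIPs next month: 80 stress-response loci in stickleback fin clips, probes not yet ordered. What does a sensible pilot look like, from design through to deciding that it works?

I'd pilot all 80 loci on a few DNAs, since perhaps only half the probes will be usable before rebalancing.

1. Design two or three probes per locus against the converted genome, avoiding repeats, population SNPs and CpGs in the arms. Include UMIs.
2. Prepare 0, 50 and 100% methylated standards from whole-genome-amplified and M.SssI-treated stickleback DNA.
3. Convert 200 to 500 ng each of the standards and eight spare clips in duplicate, adding unmethylated lambda with its own probes.
4. Capture overnight with phosphorylated probes, include a blank, and sequence to about 1,000 reads per probe. With Stoffel fragment and Ampligase, fill for 16 hours near 50 °C. More dNTP can mean fewer inserts, though this varies between labs, so first compare 5, 50 and 500 nM on one DNA, choosing by insert fraction and loci covered.
5. Rebalance or replace weak probes, then repeat.

Call it working if conversion exceeds 99%, around 80% of loci reach 100 unique molecules, and duplicates and standards agree within five to ten points. Clip consistently, because cell composition affects methylation.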